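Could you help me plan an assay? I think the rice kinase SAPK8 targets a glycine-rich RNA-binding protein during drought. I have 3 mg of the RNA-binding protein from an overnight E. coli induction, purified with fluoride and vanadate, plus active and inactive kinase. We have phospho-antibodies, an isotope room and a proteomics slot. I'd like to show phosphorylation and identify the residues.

Start by measuring what your substrate already carries. E. coli can phosphorylate proteins that have no kinase activity themselves, and your inhibitors may have preserved that phosphate. A positive blot after the reaction could therefore owe nothing to SAPK8. We can't yet predict which proteins are affected.

1. Aliquot this batch and use it for everything.
2. Blot an untouched aliquot and have it searched for serine, threonine and tyrosine phosphorylation. If it is negative, carry on with routine controls.
3. If it is positive, don't count on phosphatase to erase the signal. Recheck any treated material, and get rid of the phosphatase activity before the assay.
4. Use your isotope room for the main test, since gamma-labelled ATP reports only fresh transfer. Compare active SAPK8 with inactive SAPK8, substrate alone and kinase alone.
5. Give proteomics matched, nonradioactive samples with and without SAPK8. Claim only residues whose phosphorylation is new or stronger, leaving uncovered regions undecided.
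6. Mutate those residues and check that radioactive labelling drops.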